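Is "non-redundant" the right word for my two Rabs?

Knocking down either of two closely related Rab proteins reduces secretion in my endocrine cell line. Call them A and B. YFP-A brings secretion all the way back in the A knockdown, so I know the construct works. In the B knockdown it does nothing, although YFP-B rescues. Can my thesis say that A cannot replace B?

Not yet, because you need to try A without the YFP. You know that the construct works for A's job. Covering for B may take more activity, or a partner that YFP obstructs, even though you measure secretion both times.

Put knockdown-resistant, untagged A and B into vectors that make YFP as a separate protein. Test both in each knockdown, beside empty vector and your fusions. Blot for expression, so you don't blame the tag for a low dose, and compare secretion with both control cells and the unrescued knockdown.

Should untagged A restore secretion without B, it can substitute at that level. Should it fail while being well expressed and rescuing its own knockdown, with untagged B succeeding, you have evidence for your claim. That verdict covers only this direction and this readout.

The two forms often agree, and there is little evidence on how frequently they don't. Your successful rescues stand regardless. Meanwhile, write: "YFP-A rescued loss of A but not of B. Whether untagged A can replace B remains untested."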